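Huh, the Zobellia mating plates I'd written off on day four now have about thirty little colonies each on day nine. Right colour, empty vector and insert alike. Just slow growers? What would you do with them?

Possibly, since selection can slow real transconjugants considerably. Similar counts could mean the insert is harmless, but would also fit spontaneous resistance or fading antibiotic, so I'd test them now.

1. Restreak about eight per construct on fresh selective marine agar beside the parent. Real ones should grow, often faster this time, while the parent fails.
2. Run PCR for the vector on purified colonies, with an E. coli-specific reaction to exclude donor carryover. For an integrating vector, check a junction.
3. Freeze two or three positives each in 20% glycerol, and keep the original plates sealed.

If none passes, recheck the parent's MIC on marine agar and confirm that the marker works in Bacteroidetes. If you used tetracycline, consider another marker, since it can allow late, plasmid-free colonies in the related Flavobacterium psychrophilum, though Zobellia may differ. Then repeat alongside a mating with plasmid-free donor, keeping the plates for two weeks but picking while that control is blank.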